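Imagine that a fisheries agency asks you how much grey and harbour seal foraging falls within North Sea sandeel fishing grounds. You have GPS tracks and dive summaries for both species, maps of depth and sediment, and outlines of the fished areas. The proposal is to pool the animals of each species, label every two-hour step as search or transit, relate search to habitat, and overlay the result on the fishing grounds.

**1. Why might the proposed overlay give the wrong overlap?**

It inherits the labels. A pooled model with one search state has no place for intermediate movement, and assigns some slow, winding track to transit. A second search state adds roughly a tenth to labelled search in grey seals and a sixth in harbour seals. Individual increases range from nearly zero to about 25% and 45% respectively. Scaling up the map cannot recover which animals' search was omitted, or where.

**2. How should you build the labels and the habitat layer?**

Interpolate to two-hour steps. Fix intervals as non-diving where diving takes up under 44.4% of the time, and as unknown where dive summaries are absent or location gaps exceed six hours.

For each species, fit hidden Markov models with two and three movement states in momentuHMM. Specify gamma step lengths and zero-mean wrapped Cauchy turns, take the best of 25 random starts, and apply Viterbi decoding. Rising step length and persistence identify focused search, broad search and transit. Examine BIC, distributions and tracks, looking for strong overlap between the two-state step distributions and for faster, straighter transit with three.

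For habitat, remove trips under eight hours, which may be waits for tidal haulouts. Fit two logistic additive mixed models with a random intercept per seal, one for search against transit and one for focused against broad search. Then P(focused) = P(search) × P(focused | search).

**3. Which figure should the agency receive?**

This comparison matters most. Under both classifications, calculate each seal's search share and the fraction of its search inside fished areas, and map the intervals that switch. Describe the result as overlap with putative foraging, since resting or slow travel can look like search.

If the conclusion about overlap stands, supply the two-state figure. If it shifts and the switched stretches are slow and winding, supply separate overlaps for focused and broad search. If they do not resemble search or cannot be examined, give the agency the figures from both models.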